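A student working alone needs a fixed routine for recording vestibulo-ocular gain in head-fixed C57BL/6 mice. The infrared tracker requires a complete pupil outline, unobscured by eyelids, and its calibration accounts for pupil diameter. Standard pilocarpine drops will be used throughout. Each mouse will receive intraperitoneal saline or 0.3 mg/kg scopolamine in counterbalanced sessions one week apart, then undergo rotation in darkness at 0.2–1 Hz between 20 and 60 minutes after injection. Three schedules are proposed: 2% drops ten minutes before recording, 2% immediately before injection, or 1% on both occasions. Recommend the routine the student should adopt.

Pilocarpine placed on the cornea has to reach the iris sphincter and activate its muscarinic receptors. That is what keeps the pupil small enough, in darkness, for its outline to clear the eyelids. In saline sessions, any of these schedules could plausibly achieve it.

But where does the scopolamine go? It reaches the iris through the blood as well as reaching the brain, and it blocks those same receptors with high affinity. At 0.3 mg/kg, substantial dilation is likely during the recording window, and pilocarpine, a partial agonist, may be unable to overcome it.

Would timing help? Drops given before injection get a head start, but pilocarpine binds reversibly and is replaced as scopolamine arrives. Drops ten minutes before recording provide fresher drug, but meet a block already developing. Splitting the dose changes neither problem. Stronger or repeated drops would also send more pilocarpine down the tear duct and into the circulation, where it could oppose the treatment being studied.

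Does the calibration rescue things? It corrects for the diameter of a visible pupil, but cannot supply an edge hidden behind a lid. Frames would be lost mainly under scopolamine, especially at extreme eye positions, leaving either no gain estimate or a biased one that resembles a drug effect. A week between sessions makes carryover unlikely, and counterbalancing handles order, but neither addresses a loss tied to treatment.

Local pilocarpine concentrations are high, so enough constriction might survive. That is too uncertain to build the experiment on, and it can be tested quickly.

The student should adopt none of the schedules until a few mice have been tested with scopolamine and 2% drops ten minutes before recording, rotating in darkness through the full 20 to 60 minutes. If the outline stays complete at all eye positions, fix that routine for both treatments. If it is clipped, stop adjusting the drops and measure both conditions with a method independent of the pupil, such as video tracking of a marker on the eye.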